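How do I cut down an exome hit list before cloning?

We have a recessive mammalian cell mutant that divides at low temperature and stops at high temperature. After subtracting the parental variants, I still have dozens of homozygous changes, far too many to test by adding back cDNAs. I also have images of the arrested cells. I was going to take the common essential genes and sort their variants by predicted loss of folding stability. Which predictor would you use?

A cell with no functional copy of a gene can be temperature sensitive, because some genes become necessary only in the heat. No folding predictor will catch that, and your essential gene list, usually compiled at 37 °C, may exclude the answer. Leave nonsense, frameshift and canonical splice variants in with your missense calls, and never mark a gene down for being nonessential. Then use your images to decide which process fails, and clone genes from that process and related ones first. Include both possible nulls and possibly unstable proteins.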